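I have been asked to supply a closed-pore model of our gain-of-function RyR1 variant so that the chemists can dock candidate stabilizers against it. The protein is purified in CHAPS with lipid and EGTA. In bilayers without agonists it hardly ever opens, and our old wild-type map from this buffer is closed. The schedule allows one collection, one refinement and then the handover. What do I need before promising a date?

The docking depends on my getting a closed class, and I cannot assume one. CHAPS with lipid seems to favor opening. Wild type can resist that push while a mutant with weakened closed-state contacts ends up mostly open. Resting recordings would not warn me, since both channels are nearly silent.

I will first compare them in bilayers with 2 mM ATP at 40 nM free calcium. If the variant opens much more, I will plan for a possible open majority. Then I will classify pilots of both proteins, matching detergent, buffer, support and processing. The micrographs needed are N/(p × f), with N the required particles, p the usable particles per micrograph and f the closed fraction. I will add extra for poorer mutant resolution.

If no closed class appears, I can try calcium-free calmodulin in both samples, without any guarantee. Before handover, I will confirm closure from the inner helices and gate radius. The evidence for this behavior rests on one mutation, so the date must wait for my pilot.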